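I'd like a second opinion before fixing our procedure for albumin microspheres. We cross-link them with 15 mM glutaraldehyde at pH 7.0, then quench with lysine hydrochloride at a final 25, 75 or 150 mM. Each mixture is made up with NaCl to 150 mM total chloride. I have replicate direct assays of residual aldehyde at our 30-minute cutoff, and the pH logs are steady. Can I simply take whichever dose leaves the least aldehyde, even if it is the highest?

Yes, you can. A large dose of an amine hydrochloride becomes suspect when raising it also raises the salt, because salt can slow the reaction with glutaraldehyde and cancel the benefit of extra amine. In your mixtures, lysine hydrochloride replaces NaCl mole for mole. Chloride stays at 150 mM, so the top dose carries no extra salt, and another salt-matched control would tell you nothing new. You have also measured the aldehyde itself at the time that matters.

Go ahead with the ordinary comparison. Subtract the appropriate assay blank from each reading, convert to concentration with your standards, and calculate the mean and spread at each dose. Select the lowest residual aldehyde. If two doses cannot be told apart, either will serve, and the smaller one saves reagent.

Then quench a full batch at that dose for 30 minutes and wash it as usual. Check that the final wash meets your aldehyde limit and that particle size and shape remain stable afterward.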